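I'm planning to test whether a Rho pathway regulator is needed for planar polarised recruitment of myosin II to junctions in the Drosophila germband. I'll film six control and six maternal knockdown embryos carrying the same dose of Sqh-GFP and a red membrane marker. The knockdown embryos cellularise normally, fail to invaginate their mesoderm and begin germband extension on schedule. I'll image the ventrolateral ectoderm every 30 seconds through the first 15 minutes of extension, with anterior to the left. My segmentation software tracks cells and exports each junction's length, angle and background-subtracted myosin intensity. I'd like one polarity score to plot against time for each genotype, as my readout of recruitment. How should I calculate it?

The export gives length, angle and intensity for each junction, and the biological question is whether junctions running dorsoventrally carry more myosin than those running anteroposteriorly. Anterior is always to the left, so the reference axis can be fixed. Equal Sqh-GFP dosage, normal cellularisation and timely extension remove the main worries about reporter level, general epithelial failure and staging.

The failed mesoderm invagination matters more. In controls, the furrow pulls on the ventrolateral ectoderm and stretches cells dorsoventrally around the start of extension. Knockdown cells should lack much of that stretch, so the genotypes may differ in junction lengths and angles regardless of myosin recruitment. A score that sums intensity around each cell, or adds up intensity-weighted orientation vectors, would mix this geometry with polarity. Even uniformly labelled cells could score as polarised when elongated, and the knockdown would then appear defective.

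Using myosin per unit length deals with elongation, but does stretching also change where the bright junctions point? It should, since a dorsoventral pull rotates oblique edges towards that axis. Controls could thus have better aligned polarity with no extra recruitment. Any score tied to the body axes would reward this. A cell misaligned by 30 degrees loses half its projected score, so I should not fix the reference axis after all.

How much misalignment the knockdown will show cannot be worked out in advance. The effect is not found consistently across laboratories, which is a reason to measure it here.

I would calculate an orientation-independent amplitude for every cell at every time point. That means regressing its junctions' mean intensities on cos 2θ and sin 2θ with an intercept, where θ is junction angle, then taking the square root of the two squared slopes added together. Only then would I average within embryos and plot each genotype from extension onset, with intervals based on six embryos.

I would compare cell and polarity orientations between genotypes in a separate plot, and estimate the noise floor by permuting intensities within cells. I am reasonably confident this separates enrichment from alignment, though small differences may remain unresolved.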